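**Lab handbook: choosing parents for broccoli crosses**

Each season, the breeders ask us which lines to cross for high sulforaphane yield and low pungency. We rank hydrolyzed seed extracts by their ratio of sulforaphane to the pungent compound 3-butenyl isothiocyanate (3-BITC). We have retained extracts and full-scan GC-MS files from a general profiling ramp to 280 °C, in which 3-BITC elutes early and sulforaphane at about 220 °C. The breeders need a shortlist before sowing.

An elution temperature of 220 °C means that sulforaphane has spent minutes hot enough to decompose into 3-BITC. Column breakdown lowers the ratio's numerator, and inlet breakdown also inflates its denominator, so good parents could be discarded. Rerun the extracts before ranking them.

1. **Elute sulforaphane at 150 °C.** This matters most, because cooling other zones cannot protect it in the column. Use a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column with 1.5 mL/min helium. After 1 minute at 60 °C, climb at 10 °C/min to 150 °C and wait 14 minutes, extending this until elution is complete. Finish at 20 °C/min to 280 °C and hold for 10 minutes.

2. **Set the inlet to 225 °C and the split to 20:1.** Rapid passage keeps losses below about 1%, whereas splitless injection can cost a fifth. Much colder inlets may collect deposits.

3. **Keep the transfer line at 250–290 °C.** Exposure there is too brief to matter.

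4. **Trace m/z 113 through a full scan of pure standard.** A hump before sulforaphane with the 3-BITC spectrum calls for cooler elution. A sharp, early peak calls for more split or a cooler inlet.

5. **Calculate degradation only when no hump remains.** From the standard's peak areas, 100 × 3-BITC / (3-BITC + sulforaphane) should be below 1%. An overlooked hump makes this figure falsely reassuring.

6. **Calibrate both compounds, then rank the lines.** Use 2,6-dimethylphenyl isothiocyanate as the internal standard across the sample range. Sulforaphane below roughly 25 µg/mL needs LC-MS/MS. Protein-bound sulforaphane and unhydrolyzed glucoraphanin go unmeasured, so check hydrolysis before rejecting a line.

7. **Verify any shortcut.** These settings lack full validation, and shorter or faster runs may lose less. Compare them with the hold for both the hump and the response relative to the internal standard.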